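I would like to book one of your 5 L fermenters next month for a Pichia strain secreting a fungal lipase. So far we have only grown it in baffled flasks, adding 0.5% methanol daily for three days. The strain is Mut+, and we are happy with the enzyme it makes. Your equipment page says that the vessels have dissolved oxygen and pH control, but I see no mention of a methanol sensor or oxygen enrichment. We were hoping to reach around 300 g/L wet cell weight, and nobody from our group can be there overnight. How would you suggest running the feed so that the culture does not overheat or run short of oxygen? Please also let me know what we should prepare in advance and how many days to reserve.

I suggest a slow, methanol-limited feed, planned around air alone. Methanol then stays near zero without a sensor, and the pump rate sets both heat output and oxygen demand. Reaching 300 g/L is plausible, but accept less if oxygen becomes limiting.

- Start with 2 to 2.5 L of basal salts containing 4% glycerol, at 28 to 30 °C, pH 5 and 1 to 2 vvm air.
- When oxygen spikes, after roughly 20 hours, feed limiting glycerol to 150 to 180 g/L wet weight.
- Begin methanol in the morning at 1 to 3 mL/L/h. Once adapted, increase towards 4 to 6, keeping oxygen above 20 to 30%.
- Pause the feed periodically. Oxygen should rise within about a minute, otherwise methanol is accumulating.
- Overnight, hold a rate proven that day. We should first confirm and test automatic feed cutoffs for low oxygen and high temperature.

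Please reserve seven days, covering setup, growth, three days of induction and cleaning, and send your preferred dates.

Prepare a fresh plate, 200 mL of overnight inoculum, medium, PTM1 trace salts, 50% glycerol, 2 L methanol, ammonia, antifoam and a risk assessment for unattended methanol feeding. Bring your lipase assay, and check beforehand that the enzyme tolerates pH 5 and the antifoam.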